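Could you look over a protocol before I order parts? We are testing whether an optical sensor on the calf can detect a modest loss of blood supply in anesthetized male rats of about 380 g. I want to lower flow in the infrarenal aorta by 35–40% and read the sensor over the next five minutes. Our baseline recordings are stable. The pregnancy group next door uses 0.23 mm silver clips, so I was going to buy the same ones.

Order wider clips. In pregnant rats, 0.23 mm nearly closes the aorta, immediately removing roughly 85% of distal flow despite the 40% often quoted. Start near 0.43 mm, with 0.38 and 0.48 mm in reserve. That size rests on older calibration work and needs checking in your males.

Put a transit-time flow probe below the clip site in pilot animals. Under steady anesthesia, record ten minutes before clipping and five after. Percentage reduction is 100 × (1 − flow after / flow before). Widen slightly above 40%, and narrow slightly below 35%.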